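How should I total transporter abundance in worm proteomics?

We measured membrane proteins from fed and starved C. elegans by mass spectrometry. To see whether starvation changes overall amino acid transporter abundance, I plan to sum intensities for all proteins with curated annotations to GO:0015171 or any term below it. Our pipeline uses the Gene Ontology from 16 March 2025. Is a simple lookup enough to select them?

A lookup inherits any mistakes in the hierarchy, however well the proteins were curated. Your version files glutamate-gated ion channels (GO:0004970) under amino acid transporters, although their cargo is inorganic ions. Any that you detected would inflate your sum.

Before selecting proteins, check that each contributing descendant's definition requires amino acid movement across a membrane. Delete the whole GO:0004970 branch from your term list, along with any other misplaced branch. Then sum the proteins directly annotated to the surviving terms. Avoid already propagated annotations, which can bring the channels back.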